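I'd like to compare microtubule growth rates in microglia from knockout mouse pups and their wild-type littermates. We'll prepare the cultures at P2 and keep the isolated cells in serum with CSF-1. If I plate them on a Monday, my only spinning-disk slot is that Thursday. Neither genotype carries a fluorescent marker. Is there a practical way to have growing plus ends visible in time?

Yes. Infect on Tuesday with single-stranded AAV-DJ expressing plus-tip eGFP from CBh, at an MOI of 5 × 10^4. Cultures like yours develop trackable comets in two days, whereas the customary 5-7 days with a microglia-evolved capsid would miss your slot. Experience differs between labs, so add untreated, virus-only and LPS wells for each genotype, and check comets, survival and Nos2, Ptgs2 and Il1b at 48 hours. Film on Thursday, expecting usable comets in healthy, unactivated virus-only cells, and compare the genotypes once the controls show that.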